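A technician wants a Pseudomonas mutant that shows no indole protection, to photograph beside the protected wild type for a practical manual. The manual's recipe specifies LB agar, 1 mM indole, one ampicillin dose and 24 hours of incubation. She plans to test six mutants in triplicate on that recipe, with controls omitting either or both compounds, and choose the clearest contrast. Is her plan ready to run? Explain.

It is ready. Testing different strains under one condition does invite caution, since a common setting can favour some candidates, just as the rule for sampling time points can reverse a comparison of real and simulated neurons. Mutations can shift the protective indole dose, so some of her unprotected mutants might respond at another concentration.

That would mislead someone deciding whether a gene is required. Her question, however, is how strains look on the manual's plates, and the test reproduces those exactly. A shifted response and an abolished one make equally good photographs.

She should run the single recipe, choose a mutant that grows well on indole alone but consistently gains nothing from it on ampicillin, and caption it as unprotected at 1 mM.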